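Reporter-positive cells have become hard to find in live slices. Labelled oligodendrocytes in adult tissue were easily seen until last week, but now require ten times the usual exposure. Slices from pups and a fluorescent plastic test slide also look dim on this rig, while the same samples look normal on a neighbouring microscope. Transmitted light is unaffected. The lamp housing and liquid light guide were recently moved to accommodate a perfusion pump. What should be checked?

Check the liquid light guide first, as it was most likely unseated or kinked during the move. The dim plastic slide puts the fault in the rig, and normal transmitted light points to the excitation path.

Record the test slide's intensity at fixed settings, or measure power at the objective, then repeat after each step.

1. Reseat both ends of the guide. With the lamp off and cool, loosen the retaining screws, push each end fully home and retighten. A few millimetres of displacement can lose most of the light.
2. Follow its whole length. Look for tight bends, flattened sections or pinching behind the pump, and reroute it in broad curves. A sharp kink usually causes permanent damage.
3. Remove and inspect the guide. Point one end at a room light and look at the other, which should be evenly bright. Dark patches, bubbles or leakage call for replacement. Never look through it while it is connected to the lamp.
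4. Check the lamp and collimator. The move may have shifted the bulb or loosened the microscope adapter, often making illumination uneven. Reseat them and realign if adjustable.
5. Look for knocked controls. A neutral density filter, reduced intensity setting, closed aperture diaphragm or partly engaged shutter could each explain a tenfold loss. Confirm that the filter cube clicks into position.

If reseating doesn't help, the quickest decisive test is to borrow a compatible guide, perhaps from the neighbouring microscope. Restored brightness means yours needs replacing, even if it looks intact. Otherwise, try the other light source with your guide to separate a lamp fault from one inside the microscope. Ordinary bulb or guide ageing is less likely because it causes gradual dimming.

Once it is fixed, return to your usual exposure and lamp settings before viewing slices, to avoid bleaching. Support the guide clear of the pump, mark its insertion depth, and keep the test slide reading as a reference.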